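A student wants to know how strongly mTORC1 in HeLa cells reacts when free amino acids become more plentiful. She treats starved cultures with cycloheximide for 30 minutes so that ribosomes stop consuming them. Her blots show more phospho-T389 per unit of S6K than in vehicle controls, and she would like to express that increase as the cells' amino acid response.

These bands arise from a balance between signals that activate mTORC1 and proteins that restrain it. Stopping ribosomes alters both sides. Amino acids accumulate, but the cell also stops making NPRL2, part of the GATOR1 complex that holds mTORC1 down during starvation.

Let N be the amount of NPRL2, made at rate s and degraded at rate kN. Then dN/dt = s − kN. Cycloheximide sets s near zero, giving N(t)/N(0) = exp(−kt) = 2^(−t/h), where h is the half-life.

For overexpressed, tagged NPRL2, h is about 15 minutes. At that rate, her treatment would leave a quarter of the protein. Phosphorylation therefore has two changing inputs, and one measurement cannot determine both contributions.

The solution is to vary amino acids while leaving synthesis unblocked:

1. Withdraw amino acids for 50 minutes, with any serum dialyzed.
2. Restore them to normal medium concentrations using a warm, pH-neutral mixture containing glutamine. Hold glucose and serum fixed.
3. Lyse 10 minutes later and compare phospho-T389/total S6K with that of mock-treated starved cells.

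If she needs the drug, she must measure N. She should sample drug and vehicle cultures at 0, 5, 10, 15 and 30 minutes for NPRL2, intracellular amino acids and S6K phosphorylation, using an NPRL2 antibody validated on depleted cells. Taking logarithms gives ln N(t) = ln N(0) − kt, so a line fitted to the natural logarithm of loading-normalized signal yields h = −0.693/slope.

She then needs an interval in which amino acids and phosphorylation climb while NPRL2 holds steady. Otherwise, she can claim only a response to translation inhibition. Even within that interval, other unstable inhibitors such as REDD1 may contribute.

This derivation supplies no correction factor. Native NPRL2 may be more stable, and its loss has not been shown to cause the activation.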